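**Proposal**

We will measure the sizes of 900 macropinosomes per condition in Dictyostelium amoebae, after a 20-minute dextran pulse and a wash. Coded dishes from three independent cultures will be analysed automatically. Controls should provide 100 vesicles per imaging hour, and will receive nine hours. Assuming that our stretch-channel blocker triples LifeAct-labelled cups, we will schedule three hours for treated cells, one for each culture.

**Review**

Observer bias is the usual objection to such measurements, but coding and automatic analysis deal with it.

My concern is that the schedule borrows an effect size from the start of a process and applies it to the end. A treatment can boost an initial step while a later requirement remains unmet. Fly larvae with weakened hormone synthesis, for example, may manage one moult on extra cholesterol, probably through residual enzyme activity, and still fail to develop further.

Your cups are that initial step, and your measurements require sealed, labelled vesicles. If the additional cups contribute none, three hours will supply about 300 vesicles, leaving the treated size distribution much less well sampled than planned.

There is a precedent in intact Hydra, where 50 µM GdCl3 markedly increases cups with no detectable increase in filled macropinosomes after a 20-minute pulse. Its cause is unresolved, and your amoebae may differ, so this needs a test. Please reserve nine hours for each condition. Before committing, pulse treated and control cells in parallel from three independent cultures, wash, and count retained vesicles over equal areas. Shorten the treated sessions only in proportion to a gain shown by those counts.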